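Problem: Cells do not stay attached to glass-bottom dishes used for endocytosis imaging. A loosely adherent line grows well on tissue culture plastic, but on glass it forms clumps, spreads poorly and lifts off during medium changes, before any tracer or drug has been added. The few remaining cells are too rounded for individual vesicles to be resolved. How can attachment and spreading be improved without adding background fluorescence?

Coat the glass with fibronectin, since bare glass often supports adhesion poorly and spreading requires integrin engagement. Apply 10 µg/mL in PBS for one hour at 37°C, rinse, and seed without letting it dry. A thin coating adds negligible fluorescence.

If the line's preference is unknown, compare fibronectin with collagen I (50 µg/mL), laminin (10 µg/mL) and poly-D-lysine (0.1 mg/mL, rinsed thoroughly with water). Score spreading and retention after a mock medium change. Polylysine alone often holds cells without flattening them and can bind anionic tracers, but it is useful beneath a matrix protein if cells spread and still lift.

Seed a well-dispersed suspension after minimal trypsinisation or Accutase treatment, aiming for 50 to 70% confluence at imaging, and allow 24 to 48 hours for spreading. Exchange medium slowly at the dish wall, keeping the central well covered, and use warm solutions containing calcium and magnesium. Adding tracer as a twofold concentrate saves one exchange.

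Should coating fail, switch to tissue culture treated polymer coverslip dishes of #1.5 thickness. These have low autofluorescence and suit confocal imaging, although the immersion oil must be compatible and glass remains preferable for TIRF.

Before the full experiment, incubate a coated, cell-free dish with tracer to check for binding, and keep the coating constant thereafter because adhesion influences endocytosis.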